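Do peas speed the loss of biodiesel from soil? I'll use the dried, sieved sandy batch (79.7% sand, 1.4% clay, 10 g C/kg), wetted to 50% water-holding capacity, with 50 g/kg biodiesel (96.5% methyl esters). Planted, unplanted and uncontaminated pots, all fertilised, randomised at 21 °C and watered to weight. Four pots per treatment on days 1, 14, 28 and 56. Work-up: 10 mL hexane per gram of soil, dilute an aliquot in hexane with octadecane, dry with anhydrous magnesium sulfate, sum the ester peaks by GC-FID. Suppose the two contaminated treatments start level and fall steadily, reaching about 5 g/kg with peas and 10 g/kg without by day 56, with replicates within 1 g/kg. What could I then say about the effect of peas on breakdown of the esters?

Your comparison depends on missing esters having been transformed, so I first considered whether they could simply be left in the soil. Methyl esters dissolve readily in hexane, and your soil has very little clay or organic matter to retain them. To explain the gap, planted soil would have to withhold an extra 5 g/kg, equal to half its native carbon by mass, against a generous volume of solvent. Eight weeks of pea roots are very unlikely to do that. Moisture can reduce hexane recovery, but watering to weight keeps it similar, and you would need recovery to be halved in the planted pots alone.

Evaporation and plant uptake are also poor explanations. These esters are barely volatile at 21 °C and too hydrophobic for peas to remove grams per kilogram of soil.

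You could reasonably conclude that peas sped ester breakdown under these conditions, with about 90% lost against 80% by day 56, leaving half the residue. The gap is well beyond your replicate spread. Describe this as primary degradation of the esters, since their disappearance by GC-FID does not establish complete conversion to carbon dioxide.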